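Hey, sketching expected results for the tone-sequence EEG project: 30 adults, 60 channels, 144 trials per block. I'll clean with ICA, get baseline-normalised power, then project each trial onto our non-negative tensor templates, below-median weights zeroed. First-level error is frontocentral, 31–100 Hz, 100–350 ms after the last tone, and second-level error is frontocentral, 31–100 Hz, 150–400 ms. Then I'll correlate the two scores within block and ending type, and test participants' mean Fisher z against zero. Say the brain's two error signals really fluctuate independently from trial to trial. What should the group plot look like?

Let's draw the two templates on top of each other. Both are frontocentral, both cover 31–100 Hz, and they share 200 ms of their 250 ms windows. Each score is therefore a positively weighted sum of largely the same measurements from the same trial. With non-negative weights, nothing in the overlap cancels, and zeroing the lower half keeps the strong regions they probably share.

Now we set signal beside noise. Single-trial scalp gamma is usually small compared with background activity and the muscle activity that survives ICA. For independent, equal-variance noise at each point, the correlation between our scores equals the cosine similarity of the templates. Flat windows with matching spatial and spectral weights would give about 0.8. Different detailed shapes would lower that, while broadband muscle fluctuations and a shared baseline would raise it. Each true error signal also leaks into the other's score, so even noiseless recordings would correlate.

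Compare that with our sensitivity. Even 144 trials give a Fisher z sampling error of only about 0.08 per person, or 0.015 across 30 people, before differences between participants. A bias of a few hundredths could be significant, and ours is probably ten times that or more. Correlating within block and ending type removes condition means but leaves this trial-level sharing untouched.

So, with truly independent error signals, we should sketch nearly everyone above zero, very roughly at r of 0.5 to 0.9, or z of 0.5 to 1.5, with a highly significant group mean. Zero is the wrong null. We should calculate the template overlap, then build a null by adding independently varying signals to realistic background EEG and running the whole pipeline. Shuffling trials would destroy the shared noise and falsely centre the null on zero. Fitting both templates jointly reduces leakage but can induce a negative correlation, so it needs the simulated null too.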